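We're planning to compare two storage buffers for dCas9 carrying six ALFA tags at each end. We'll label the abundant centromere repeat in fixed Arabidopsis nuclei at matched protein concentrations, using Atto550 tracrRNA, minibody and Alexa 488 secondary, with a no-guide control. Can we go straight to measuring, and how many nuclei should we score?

Best answer: Nonspecific antibody staining would be most people's concern, but your no-guide control will expose it.

Assays built on repeated epitopes can also suffer from too few copies or too many. With this detection, brightness grows almost proportionally from three to twelve tags, so three per end forfeits about half, which short linkers don't recover. Twelve per end labels more weakly and with more background, possibly by impairing dCas9.

Your six per end is already the best tested layout, on the kind of target where it's known to work. Go ahead with 25 to 50 nuclei per preparation. Calculate the background-subtracted green-to-red ratio, and compare absolute brightness too, since the ratio can conceal lost DNA binding.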